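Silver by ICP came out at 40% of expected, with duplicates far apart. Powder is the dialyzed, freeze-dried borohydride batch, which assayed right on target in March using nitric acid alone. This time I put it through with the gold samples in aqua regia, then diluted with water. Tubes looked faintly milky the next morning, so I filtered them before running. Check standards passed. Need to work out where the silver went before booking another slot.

The silver almost certainly ended up on my filters as silver chloride. Strong aqua regia holds it in solution as chloro complexes, but diluting with water drops it out again. That explains the milkiness, the low result and the scattered duplicates, as well as why nitric acid alone worked in March. The check standards passed because they never went through the digestion.

I can confirm this without instrument time. If any unfiltered digest remains, I'll spin down the haze, rinse it, and add dilute ammonia. Silver chloride will dissolve and then reappear on acidifying with nitric acid. Ammoniacal silver needs acidifying promptly, as it can form explosive deposits on standing. If I only have the filters, a gray-violet darkening in the light would point the same way. The filtered solutions aren't worth rerunning.

For the repeat, I'll digest three fresh portions of 10 to 20 mg separately from the gold samples, using chloride-free vessels. Each gets about 5 mL of 1:1 nitric acid, warmed at 80 to 90 °C in the hood until the particles dissolve and the brown fumes stop. I'll make up to 50 mL, dilute into the calibration range with 2% nitric acid, and keep the tubes dark. A blank and a silver spike added before digestion will go alongside, with 90 to 110% recovery as the target. Any cloudy tube needs redoing rather than filtering.

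If silver ever has to share a digest with gold, I'll keep the final solutions and standards in about 10 to 20% hydrochloric acid by volume, with silver around 1 mg/L or below. The sample must be small enough to dissolve fully, and every dilution must use that acid.

Should clear nitric digests still read low with good spike recovery, I'll dry a portion to check for moisture gained since March. I can book the slot now, and ask for a thorough nitric rinse if gold samples run before mine.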